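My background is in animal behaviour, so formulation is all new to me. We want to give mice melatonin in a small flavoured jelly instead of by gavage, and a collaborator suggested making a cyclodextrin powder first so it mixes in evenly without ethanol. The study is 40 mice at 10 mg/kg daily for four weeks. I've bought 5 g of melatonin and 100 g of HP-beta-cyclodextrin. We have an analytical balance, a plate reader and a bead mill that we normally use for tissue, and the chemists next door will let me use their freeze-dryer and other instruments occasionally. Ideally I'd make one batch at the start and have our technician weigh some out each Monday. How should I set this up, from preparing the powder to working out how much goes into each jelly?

I'd freeze-dry one batch containing 4% melatonin and skip the bead mill, since dissolving everything gives a more even mix. Heat and shear from the beads can also degrade fragile drugs, even with cooling. Melatonin may tolerate milling, but you would need an HPLC assay to know. Assuming 25 g mice, each needs 0.25 mg daily, so the whole study uses only 280 mg.

Dissolve 14.4 g of cyclodextrin in 150 mL of purified water, add 600 mg of melatonin and stir overnight, wrapped in foil. Filter at 0.45 µm, freeze in shallow layers and freeze-dry for about 48 hours. Crush and mix the cake, then divide it among weekly vials and spares. Store these with desiccant in the dark at -20 °C, and warm them before opening because the powder absorbs moisture.

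To check the content, dissolve three weighed samples to about 20 µg/mL melatonin and read at 278 nm in a UV-transparent plate, against standards containing matching cyclodextrin. Aim for agreement within 5%, and calculate doses from the measured value.

Each Monday, make 80 mL of jelly at 1 mg/mL melatonin, which takes 2.0 g of powder at 4% (otherwise, divide 80 mg by your measured fraction). Dissolve it in 20 mL of water, stir into sweetened, flavoured gelatin cooled to about 40 °C, and make up to volume with about 8% gelatin overall. Pipette 10 µL per gram of body weight into moulds, so a 25 g mouse gets 250 µL, containing 6.25 mg of powder. That covers 280 jellies with some spare. Refrigerate them sealed and dark, and ask the chemists to compare fresh and week-old jellies by HPLC beforehand, since gelatin and flavouring interfere with UV readings. If they lose strength, make them twice weekly. If the freeze-dryer is unavailable, frozen aliquots of the filtered solution are a good substitute.

Train the mice on plain jelly for three to five days, separate them briefly for dosing and record leftovers. Give controls the same cyclodextrin dose, and dose at a fixed point in the light cycle, because melatonin's effects depend strongly on timing.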